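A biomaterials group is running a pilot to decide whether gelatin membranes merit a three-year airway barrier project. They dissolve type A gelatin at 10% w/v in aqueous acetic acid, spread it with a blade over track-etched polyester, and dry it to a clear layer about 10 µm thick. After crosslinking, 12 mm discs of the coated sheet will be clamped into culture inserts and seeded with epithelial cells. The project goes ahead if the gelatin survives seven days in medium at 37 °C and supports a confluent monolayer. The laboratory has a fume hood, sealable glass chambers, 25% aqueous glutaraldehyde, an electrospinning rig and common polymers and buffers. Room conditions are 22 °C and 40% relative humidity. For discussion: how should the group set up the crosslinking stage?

Your gelatin will dissolve at 37 °C unless it is crosslinked, and the natural route with your equipment is glutaraldehyde vapour, so let me see what could spoil that. A 25% solution also gives off plenty of water, which can swell and fuse electrospun gelatin fibres. But you have a continuous cast film on a support, with no fibre structure to lose, and modest hydration should help the aldehyde penetrate 10 µm. There is no reason to dry the vapour or involve the spinning rig.

Would immersion be better? It would work faster, but it lets the film swell and possibly lift before it is fixed. Leftover acetic acid could slow the reaction by protonating amines, though much of it should leave so thin a layer during drying, and a long exposure gives some margin. Residual aldehyde matters more, because it could kill cells and make a usable material look unsuitable.

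Then I wonder what would count as survival. The polyester will stay intact whatever happens, a clear coating is hard to see, and epithelial cells can grow on track-etched polyester itself. An intact disc with a confluent monolayer could therefore appear even if the gelatin had gone. I don't expect that loss, but three years should not rest on a result the backing could supply alone.

I am fairly confident that ordinary vapour treatment will work. Hold the dried sheets flat, coating exposed, above 25% glutaraldehyde in a sealed chamber in the hood at 22 °C, taking 24 hours as a typical exposure. Air them, quench in about 100 mM glycine and rinse thoroughly before seeding. At day seven, confirm that gelatin remains by applying a protein stain to cell-free coated discs, compared with freshly crosslinked discs and with bare polyester kept in the same medium.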